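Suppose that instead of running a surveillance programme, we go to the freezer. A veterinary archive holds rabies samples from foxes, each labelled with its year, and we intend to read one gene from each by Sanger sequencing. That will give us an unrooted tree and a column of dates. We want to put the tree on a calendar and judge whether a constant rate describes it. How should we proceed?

Whatever the sequencer, something must choose the root. TreeTime and rtt followed by node.dating use regression for this, and on simulated strict-clock, constant-population trees they misplace it often enough to fail diagnostics roughly 20-40% of the time. You would blame a perfectly good clock. BactDating, treedater and LSD fail about 5% of the time or less there. Our foxes may give different odds, so we can refit with an alternative root and compare diagnostics and dates. Let one of those three packages root and date the tree, then run posterior predictive and residual checks.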